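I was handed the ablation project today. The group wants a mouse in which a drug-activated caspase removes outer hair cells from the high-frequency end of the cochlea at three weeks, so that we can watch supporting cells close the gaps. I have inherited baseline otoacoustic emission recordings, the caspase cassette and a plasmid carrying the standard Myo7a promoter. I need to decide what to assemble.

High frequency means basal, so I need a different promoter. This fragment tracks only canonical Myo7a, which is abundant in inner hair cells and fades from apex to base in outer ones. Basal outer hair cells apparently make their MYO7A from another start site. I would probably kill inner hair cells while sparing my targets. Instead, I will put the caspase behind CAG and a floxed stop, and cross to a prestin Cre driver. Before dosing, I will stain for the transgene product in each turn at three weeks.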